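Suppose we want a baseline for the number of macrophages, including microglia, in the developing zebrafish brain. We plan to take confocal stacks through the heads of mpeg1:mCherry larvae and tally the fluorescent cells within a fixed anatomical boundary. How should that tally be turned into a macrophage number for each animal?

This red reporter can label neutrophils as well as macrophages. At six-hour larval tail wounds, with mpx:GFP marking neutrophils green, roughly a seventh of labeled cells are neutrophils showing both colors. Double-positives occur in the brain too, so image both reporters.

Working through single slices, let R count red-only cells, including those with mere green inclusions. Let G count green-only cells, and let D count cells filled evenly by both colors within one outline.

The red channel cannot distinguish R from D, so its tally is T = R + D.

Now assume that the D cells are neutrophils. This is established at tail wounds, but it is the assumed step in the brain. It follows that macrophages number T − D = R, and neutrophils number G + D. The red tally therefore has a relative excess of (T − R)/R = D/R.

Test the assumption by timelapse, looking for double-positives that are faster, rounder and less meandering than red-only cells. Once that is confirmed, assign them to the neutrophils and take R as the baseline.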